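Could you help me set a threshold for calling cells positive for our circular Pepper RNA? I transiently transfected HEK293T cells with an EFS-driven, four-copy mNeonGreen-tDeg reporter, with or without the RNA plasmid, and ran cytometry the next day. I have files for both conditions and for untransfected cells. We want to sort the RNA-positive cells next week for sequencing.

Green signal here comes from Pepper-protected reporter plus whatever unbound reporter escapes destruction. EFS apparently makes protein faster than these cells degrade it, so expect bright controls, only about twofold activation and a gate that admits Pepper-negative cells. Before sorting, rebuild with UbC (roughly tenfold) and the weaker miniCMV (roughly sixfold, as low expression limits signal). Evidence for these figures is limited, so measure each promoter's mean fluorescence with Pepper divided by that without. Choose the highest ratio with a nearly dark control and usable signal, then gate above that control.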